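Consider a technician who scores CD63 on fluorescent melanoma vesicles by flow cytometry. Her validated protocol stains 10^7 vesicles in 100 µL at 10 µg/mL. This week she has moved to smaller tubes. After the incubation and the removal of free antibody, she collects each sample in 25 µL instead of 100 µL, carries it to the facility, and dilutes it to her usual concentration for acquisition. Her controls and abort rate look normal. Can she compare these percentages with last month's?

Yes, she can. Recall when volume causes trouble. If you shrink the antibody incubation while holding antibody concentration and vesicle number fixed, CD63 positivity can fall about fourfold, and doubling the antibody may not restore it. Now look at where her 25 µL comes in. Binding has already taken place in the usual 100 µL, and the free antibody is gone. The cytometer also receives its usual vesicle concentration. Nothing about the labeling has changed, so she should gate against her isotype and compare the percentages as she always does.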